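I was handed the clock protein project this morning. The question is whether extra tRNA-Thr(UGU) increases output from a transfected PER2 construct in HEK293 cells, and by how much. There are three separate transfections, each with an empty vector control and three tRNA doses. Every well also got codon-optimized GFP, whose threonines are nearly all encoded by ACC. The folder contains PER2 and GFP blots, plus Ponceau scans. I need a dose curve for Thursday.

My instinct is to plot PER2/GFP, since ACC belongs to another tRNA on paper. But that assignment cannot guarantee an unresponsive control. This scarce tRNA can increase optimized GFP in these cells, and matching increases would give me a flat curve.

I will use Ponceau as the denominator instead, taking PER2/Ponceau at each dose over PER2/Ponceau for empty vector. GFP gets its own curve, calculated identically, and I expect it to climb. Ponceau cannot account for uneven delivery, so I will average the three transfections and show their spread.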